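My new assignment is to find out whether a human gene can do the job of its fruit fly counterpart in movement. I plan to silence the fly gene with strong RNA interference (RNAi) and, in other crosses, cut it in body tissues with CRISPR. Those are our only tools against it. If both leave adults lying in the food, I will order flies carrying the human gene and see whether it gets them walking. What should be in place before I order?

The whole project assumes that flies need this gene to move, and my two crosses cannot establish that. Strong RNAi and body-tissue CRISPR against Drosophila pkm both strand adults in their food, yet nulls, which inherit a disabled gene, move about. If my gene is similar, I could dismiss the human version for failing to replace a function that flies can do without.

So I will allow several generations to make two independent nulls by germline CRISPR, using four guides and keeping frameshifting deletions confirmed by sequencing. I will raise them beside both crosses and driver-only controls at one temperature, inverting the vials before emergence so that immobile adults can be counted.

Should the nulls move normally, I will run each reagent in null and wild-type backgrounds against its reagent-free siblings, scoring only true nulls in the null crosses. Immobility that persists without a functional target is that reagent's artifact.

I will order the human construct only if the nulls are immobile, and test it in them alongside the restored fly gene.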